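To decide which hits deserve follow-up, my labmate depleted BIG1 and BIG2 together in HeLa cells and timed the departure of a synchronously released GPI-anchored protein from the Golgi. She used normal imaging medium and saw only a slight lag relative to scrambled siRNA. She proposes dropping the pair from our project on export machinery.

Dropping them would be premature. Microtubule-dependent tubules can carry off unsorted cargo when BIG1/2 are depleted, shrinking the apparent defect. She should test both siRNA groups with and without 10 µM nocodazole, starting four hours before release and maintaining it. Provided controls still export and arrival is comparable, she can fit post-peak decay times and divide depleted by control. A greater ratio under nocodazole suggests a bypass and a role in microtubule-independent export. She should also check, with microtubules intact, whether two normally separated cargoes now share tubules.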